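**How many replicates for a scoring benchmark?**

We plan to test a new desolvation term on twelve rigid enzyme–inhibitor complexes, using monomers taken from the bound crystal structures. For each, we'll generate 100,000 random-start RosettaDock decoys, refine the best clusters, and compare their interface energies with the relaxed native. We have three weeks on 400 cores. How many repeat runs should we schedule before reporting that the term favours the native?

**Best answer**

Backbone clashes are the usual worry, but your monomers already have their bound conformations.

Before counting repeats, consider how the contestants enter. One is placed at its best location, while the others must stumble on theirs. Whenever short searches stay near their starting points, narrow minima go unvisited, and the entrant that needed no finding tends to win.

Your native starts inside its funnel, whereas a decoy must land within about 3–4 Å interface RMSD of one for refinement to pull it in. Even 100,000 starts can miss a deeper false funnel, so a faulty term could pass. Repeats, or halves of a run, can agree because they all miss it.

Spend the allocation on generating competitors by low-resolution, rigid-body replica exchange. From a pilot scan, choose three temperatures spanning mostly bound to mostly unbound, with about 25% swap acceptance. Schedule four independent simulations per target, each of five million steps, swapping and saving every 1,000. Restrain the partners from drifting apart, and cap the contact reward at −10 in two runs. Discard the hottest level and interchain scores above +10, then refine everything left, roughly 36,000 poses. Compare these with 1,000 identical refinements of the native. Report a provisional pass only where replicas repeatedly bind and unbind, the four runs populate the same regions, and the native basin stays clearly lowest.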